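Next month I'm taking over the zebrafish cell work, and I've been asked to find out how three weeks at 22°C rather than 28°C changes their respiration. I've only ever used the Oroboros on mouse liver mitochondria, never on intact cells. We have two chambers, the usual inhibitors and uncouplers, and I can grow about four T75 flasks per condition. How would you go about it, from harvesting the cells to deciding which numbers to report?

I'd run intact cells, pairing one condition per chamber and swapping chambers between runs.

1. Grow at least four independent cultures per condition, harvesting at 80% confluence.
2. Trypsinize briefly at room temperature, quench, spin at 200 g for five minutes, and count, checking viability.
3. Start with 1 to 2 million cells/mL in culture medium, pooling flasks if necessary.
4. Measure both groups at 22°C and 28°C, calibrating at each, to separate acclimation from immediate temperature effects. Compare groups within each assay temperature and test whether the difference changes between them, since equal maxima at 28°C wouldn't rule out a gain at 22°C.
5. Record routine respiration, add oligomycin (pilot 0.01 to 2.5 µM, using the lowest effective dose), titrate uncoupler in 0.5 µM steps to maximum, then add 0.5 µM rotenone and 2.5 µM antimycin.
6. Report routine, leak and maximal flux per million cells, minus residual consumption, plus ratios to maximum.

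Save pellets for protein and citrate synthase, and rinse the chambers thoroughly with ethanol, because rotenone lingers.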